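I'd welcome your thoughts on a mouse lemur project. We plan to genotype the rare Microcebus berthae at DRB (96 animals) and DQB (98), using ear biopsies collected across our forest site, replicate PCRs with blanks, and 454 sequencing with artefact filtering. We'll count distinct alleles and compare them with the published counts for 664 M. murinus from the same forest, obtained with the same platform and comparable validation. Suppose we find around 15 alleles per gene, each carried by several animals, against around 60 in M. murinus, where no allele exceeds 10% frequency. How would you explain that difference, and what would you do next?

My first thought is that 664 animals will reveal more alleles than 96, so I need to size that effect. You would sample about 192 gene copies, giving roughly an 85% chance of seeing an allele at 1% frequency and 98% at 2%. For M. murinus to shrink to 15 alleles, about a dozen would have to hold nearly all the copies, with the rest vanishingly rare. With none above 10%, that is an extreme distribution, and I'd roughly expect 35 to 50 alleles at your sample size. Meanwhile, every M. berthae allele occurs in several animals, which suggests that its count has levelled off. Unequal sampling probably exaggerates the gap but leaves a large one.

I also wonder about primer mismatches, since replicate PCRs would miss the same alleles each time. But dropout would have to conceal more than half the alleles to close the remaining gap. That seems unlikely in such close relatives, and it should produce conspicuous excess homozygosity and failed amplifications.

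I would therefore read this as a real reduction in allelic richness in M. berthae at this site, roughly two- to threefold at equal sample size. The likeliest explanation is a smaller effective population in a rare, narrowly distributed species, with more loss through drift and less replenishment by migration than in the widespread M. murinus. Counts alone can't separate long-term rarity from a recent decline or different parasite pressures, and the two linked genes aren't independent evidence.

Next I would rarefy the M. murinus data to 96 and 98 animals and check genotype proportions for null alleles. Then I'd type neutral markers in both species. A similar reduction there would support demography, while a deficit confined to the MHC would point towards selection. Comparing antigen-binding sites would show how much functional breadth the 15 alleles retain.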